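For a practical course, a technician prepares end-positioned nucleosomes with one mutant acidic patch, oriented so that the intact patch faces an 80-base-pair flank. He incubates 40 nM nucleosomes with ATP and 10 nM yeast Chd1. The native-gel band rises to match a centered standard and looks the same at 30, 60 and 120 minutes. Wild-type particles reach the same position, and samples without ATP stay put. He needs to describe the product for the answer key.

**Question 1. When can a centered band give the wrong idea of a remodeler's destination?**

This happens when an ISWI enzyme, such as ACF, acts on a nucleosome whose only intact patch faces the flanking DNA. The octamer then crosses the middle on its way to the far end. With limiting enzyme, it can linger there, so sampling to about 90 hours and a parallel excess-enzyme reaction are needed.

**Question 2. Does that concern apply to this gel?**

It does not, because the enzyme is Chd1, which centers nucleosomes even when one patch is defective. Using less enzyme than substrate slows the approach, but gives no reason to expect a later journey to the end. The ordinary time course is adequate.

**Question 3. How should he analyze and describe the result?**

He should express the centered, end-positioned and free DNA bands as fractions of each lane, confirm that the centered fraction levels off, and compare it with his controls. The answer key can then state that Chd1 centers these nucleosomes in an ATP-dependent reaction.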